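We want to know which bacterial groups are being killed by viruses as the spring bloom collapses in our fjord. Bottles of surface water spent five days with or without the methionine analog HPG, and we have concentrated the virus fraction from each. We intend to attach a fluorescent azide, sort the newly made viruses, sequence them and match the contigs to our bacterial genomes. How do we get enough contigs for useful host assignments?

Virions carry so little protein that they sit near a sorter's detection limit. Host assignments require sorted particles, so signal over background comes first, and the usual 30-minute click may fall short. Dilute dye should stick less, hence 0.1 µM AF647-picolyl-azide. Dilution slows labeling, hence about six hours. Oxygen consumes Cu(I) and promotes DNA damage, hence argon-bubbled reagents in a closed tube, with 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of ascorbate and aminoguanidine. The DNA remains sequenceable. This timing is provisional, so check separation from identically clicked no-HPG material.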